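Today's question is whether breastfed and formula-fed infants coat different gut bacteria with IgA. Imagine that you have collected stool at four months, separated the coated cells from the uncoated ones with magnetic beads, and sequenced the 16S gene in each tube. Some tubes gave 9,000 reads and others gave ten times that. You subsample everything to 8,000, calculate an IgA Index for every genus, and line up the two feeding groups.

A quick comparison could credit feeding with a difference that sequencing produced. When an infant's two libraries start at unequal depths, the index may carry that imbalance through subsampling, perhaps because rare variants were already lost from the smaller library. That explanation remains unproven, so examine your own data.

Before subsampling, write down log2(IgA+ reads / IgA− reads) for every infant. Ask whether it predicts the index profiles using PERMANOVA, then put it beside feeding group as a covariate in each genus's regression. Distrust any feeding effect that disappears. Remember, too, that regression can separate the two only if the groups' ratios overlap.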